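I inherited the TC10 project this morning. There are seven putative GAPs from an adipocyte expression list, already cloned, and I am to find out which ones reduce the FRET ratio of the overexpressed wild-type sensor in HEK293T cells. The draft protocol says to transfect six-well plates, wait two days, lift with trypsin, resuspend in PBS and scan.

I am looking for a decrease, so I need a high start, and the lifting step would take that away. This sensor runs near its ceiling in attached cells and sinks to baseline on trypsinization. All seven could be real GAPs and I would miss them. Treating every tube alike would only put them all on the same floor.

I will grow the cells on coated glass and read them there, taking R as blank-subtracted emission at 527 nm over that at 475 nm. I need active and inactive mutant sensors, plus p190RhoGAP and Rap1GAP1 as positive and negative controls.

Before looking at candidates, I will check that sensor alone gives (R − R_inactive)/(R_active − R_inactive) close to one and that p190RhoGAP brings it down. Then I will compare across three independent transfections, remembering that hits may act indirectly.

The evidence for the drop is narrow, so I will also trypsinize a spare set of controls to see it for myself. If we move on to GEFs, that low baseline is what I will want.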